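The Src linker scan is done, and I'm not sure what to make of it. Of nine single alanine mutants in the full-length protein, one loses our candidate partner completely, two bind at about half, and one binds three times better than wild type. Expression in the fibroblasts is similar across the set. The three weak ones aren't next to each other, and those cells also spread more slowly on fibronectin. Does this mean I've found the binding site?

Not yet. Assuming this is the SH2-kinase linker, altered Src conformation is likelier, because it packs against SH3 and the kinase domain to maintain autoinhibition. That could explain both weaker and stronger binding. Scattered residues can still form one surface, and slower spreading fits either explanation.

1. Blot all nine for pY419 and pY530 (human numbering), normalised to precipitated Src. Binding that tracks activation suggests a conformational effect. A substitution might also weaken binding indirectly by raising inhibitory pY530.
2. Map the hits onto closed Src. Inward-facing residues suggest regulation, while an exposed patch favours contact.
3. Retest the four hits in the open Y530F background, with and without kinase-inactivating K298M to check phosphorylation dependence. Run the singles alongside, comparing each mutant with its own background. Rescue by opening argues against a contact site, partial rescue allows both roles, and persistent loss could mean contact or misfolding.
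4. Test purified partner against linker-containing fragments, with isolated SH3 and SH2 as alternatives. Direct linker binding lost with the same mutations would support your claim.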